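A large bound peak on a boronate column is easily read as proof that a protein carries plenty of attached sugar. With an acidic protein, however, the customary salty loading buffer can make sugar-free molecules stick too, possibly by screening the repulsion that kept them off.

Salt also misleads those who assemble engineered bacterial light-harvesting complexes. For unknown reasons, ordinary amounts can abolish the weak assembly that occurs without calcium, making a helpful ion look indispensable. The errors run in opposite directions, but each comes from a plentiful ingredient that was regarded as scenery.

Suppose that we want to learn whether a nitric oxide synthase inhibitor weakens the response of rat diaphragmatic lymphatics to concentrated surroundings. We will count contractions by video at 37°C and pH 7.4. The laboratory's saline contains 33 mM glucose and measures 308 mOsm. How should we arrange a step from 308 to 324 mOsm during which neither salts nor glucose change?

The step needs an extra solute in quantity. Like the salt, it is there only to set conditions, and like binding or assembly, frequency may respond to it directly. Any such slowing would inflate the apparent osmotic response, and an inhibitor that relieved it would be credited with blocking osmotic sensing. Salt can simply be reduced, but this solute's concentration is the stimulus, so we must choose its identity carefully.

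Sorbitol is unsuitable. Exchanged for 16.5 or 33 mM glucose at constant osmolarity, it slows these vessels by about 20% or 50% within 10 minutes. Use 16.5 mM glucose with mannitol, at 16.5 mM for control and 33 mM for the step. Beforehand, check your glucose levels against about 5 mM, since glucose can itself be suppressive, and validate the mannitol control against glucose-only saline. Carry out equilibration and inhibitor pretreatment in non-suppressive glucose-only solution, saving mannitol's roughly 20 dependable minutes for baseline and response.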